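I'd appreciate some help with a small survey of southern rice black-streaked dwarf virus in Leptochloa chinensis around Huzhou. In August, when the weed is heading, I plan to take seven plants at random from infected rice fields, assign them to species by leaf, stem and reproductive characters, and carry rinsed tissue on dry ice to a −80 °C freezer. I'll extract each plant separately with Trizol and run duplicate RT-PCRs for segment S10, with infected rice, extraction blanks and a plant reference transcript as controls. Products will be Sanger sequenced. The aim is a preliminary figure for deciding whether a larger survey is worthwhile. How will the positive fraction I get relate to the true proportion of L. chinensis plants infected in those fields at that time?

Your positive fraction should be an essentially unbiased but coarse estimate of the true proportion. Random sampling gives it no reason to run high or low, and individual extractions, your controls and sequencing cover the main routes to false positives and negatives.

Mistaking another grass for L. chinensis would matter if you were collecting seedlings. At heading, however, its open panicle of many slender branches with tiny spikelets is readily told from Echinochloa and other paddy grasses, and you are using reproductive characters, so identification by appearance is sufficient.

The coarseness comes from having seven plants, each worth about 14 percentage points. Three positives would give 43%, with a 95% confidence interval of roughly 10–82%. You would find at least one positive about 92% of the time if true prevalence were 30%, but only about half the time if it were 10%. That suits a preliminary look: several positives would justify the larger survey, while none would argue only against infection being very common.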